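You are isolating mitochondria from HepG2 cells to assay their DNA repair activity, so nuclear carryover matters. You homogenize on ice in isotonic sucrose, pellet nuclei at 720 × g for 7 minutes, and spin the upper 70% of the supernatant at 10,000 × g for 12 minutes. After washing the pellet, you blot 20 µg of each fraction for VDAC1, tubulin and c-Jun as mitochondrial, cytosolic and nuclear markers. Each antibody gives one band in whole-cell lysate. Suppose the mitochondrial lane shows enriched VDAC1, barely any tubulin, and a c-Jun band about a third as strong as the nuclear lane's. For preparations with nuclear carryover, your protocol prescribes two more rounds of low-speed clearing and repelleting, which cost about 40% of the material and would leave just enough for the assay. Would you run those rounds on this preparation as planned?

With equal protein in each lane, a c-Jun band a third as strong as the nuclear one is a lot to explain by carryover. Taken literally, it would mean that roughly a third of my mitochondrial protein is material from the nuclear pellet. Blots are only approximately quantitative, and a saturated nuclear band would inflate the ratio. Even so, intact nuclei sediment readily at 720 × g, and I left the bottom 30% of the supernatant behind.

Unbroken cells or trapped cytosol would have brought tubulin along, and there is barely any. An unrelated protein recognized by the antibody is also unlikely, given the single band in lysate. Nuclei torn during homogenization remain possible, since their fragments could escape the first spin and pellet in the second.

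But does c-Jun in this pellet have to mean that nuclear material is there? It is a transcription factor that binds DNA reversibly, and it is no fixed part of nuclear structure. Some could associate with mitochondria in the cell, or leak out and bind them during homogenization. A single band supports the protein's identity while saying nothing about where it belongs. If c-Jun is travelling with the mitochondria, it will repellet with them every time. I would lose 40% of my material, see much the same band, and have nothing spare for repeating the assay.

I cannot simply ignore the signal, because even modest contamination with nuclear repair enzymes could pass for mitochondrial activity. Markers of chromatin and the nuclear lamina would help separate the explanations, since real debris should carry at least one of them. Reprobing costs some time but no sample.

I would therefore hold off on the extra rounds and reprobe this membrane for histone H3 and lamin B1. I think they are more likely than not to be nearly absent, in which case I will assay the preparation as it is. Only if either shows substantial carryover will I spend the material on further clearing.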